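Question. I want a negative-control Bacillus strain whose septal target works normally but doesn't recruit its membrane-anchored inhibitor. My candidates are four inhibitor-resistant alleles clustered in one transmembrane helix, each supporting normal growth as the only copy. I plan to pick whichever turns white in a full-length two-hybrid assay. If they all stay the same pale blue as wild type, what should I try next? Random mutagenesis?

Best answer. Misfolding is the obvious fear with membrane substitutions, but normal growth shows that these proteins work.

Notice instead that you'd be rejecting candidates because a stand-in assay failed to change. An engineered readout can miss a loss that is nearly complete in the native cell, for reasons that remain unexplained. Here, pale blue could make a non-recruiting allele look like a binder, and you would discard the very control you need.

The evidence is limited to one inhibitor and its target, but helix substitutions can remove septal recruitment without visibly altering full-length colour. Before making new mutants, image fluorescent inhibitor in your four, with each allele at the native locus and a separate ring marker. Look for intact rings lacking inhibitor, and check by immunoblot that the fusion is whole and at wild-type levels. Then, provided the inhibitor's transmembrane segment is stable and localizes alone, use it in the two-hybrid. Choose an allele with empty rings and reduced segment binding.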